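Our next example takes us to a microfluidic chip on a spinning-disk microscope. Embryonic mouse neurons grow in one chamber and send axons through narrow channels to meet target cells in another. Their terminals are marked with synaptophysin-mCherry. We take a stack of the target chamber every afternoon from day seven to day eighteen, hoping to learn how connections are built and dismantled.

You may be tempted to overlay Monday on Tuesday and circle whatever appeared or vanished. But developing puncta can change position, break apart and fuse in minutes. One that simply moves earns two circles, a loss and a gain. Will a size filter help? Not enough, because large puncta are mobile as well. A more generous matching distance just confuses neighbors. Turnover comes out too high, probably most of all in the youngest cultures.

So we make two measurements, and the afternoon stacks supply the first. Use the channel exits to return to an identical volume. Count in 3D with locked settings, trying diameters from 0.5 to 5 µm. Leave out sessions in which average punctum brightness has shifted, because that changes what you detect. Density D is count over volume, and percentage change is 100 × (D₂ − D₁)/D₁. Bin over three days if necessary, graph every field before averaging, and account for fields sharing a chip. Call the result net change, since equal building and dismantling cancel.

The second measurement is where individuals get tracked. At every age, take stacks 30 seconds apart for as long as 30 minutes. Begin with 0.1 µm/s as your movement threshold, and make sure stationary spots jitter less than that. Fit a Gaussian mixture to the diameters to define small and large, then ask what fraction of each moves within, say, five minutes. For those that move, report speed, plus path length and net displacement, each divided by recording time. Tally splits and merges separately, per hundred puncta per minute.

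Without a postsynaptic marker, some of these spots could be cargo in transit. Also, this reasoning draws on limited observations in living mouse cortex, so let your own recordings tell you how far puncta stray on a chip.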